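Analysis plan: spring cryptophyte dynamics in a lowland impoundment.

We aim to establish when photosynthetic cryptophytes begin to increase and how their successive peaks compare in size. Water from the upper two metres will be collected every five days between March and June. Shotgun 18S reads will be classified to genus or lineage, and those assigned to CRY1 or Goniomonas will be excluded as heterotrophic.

The remaining reads will require validation before being called photosynthetic. Reservoir surface water can be dominated before a bloom by cryptophyte-probe-positive cells lacking visible plastids, few of them CRY1, while most cryptophyte reads match mainly photosynthetic genera. These cells possibly contribute to the retained reads, which would distort the apparent onset.

An aliquot of each sample will therefore be preserved with Lugol's solution and protected from light. Plastid-bearing cryptophytes will be enumerated and sized in settling chambers. Peak sizes will be compared as biovolume per litre, since unequal peaks can produce similar read shares.

Validation will cover seven dates spanning the period before, during and after the bloom. Counts and filtered reads will be converted to proportions of a common set of taxa within common size limits. Disagreement will not by itself be reported as demonstrating heterotrophs.

If the proportions track each other, reads will supply relative abundance, supported by periodic counts. If they do not, we will derive the entire photosynthetic series, including its onset, from microscopy.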